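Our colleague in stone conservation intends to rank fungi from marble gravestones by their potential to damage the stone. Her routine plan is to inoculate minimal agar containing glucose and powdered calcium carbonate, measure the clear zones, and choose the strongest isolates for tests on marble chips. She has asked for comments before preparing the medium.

Check the sugar before trusting this ranking. In many cave Streptomyces, glucose suppresses carbonate dissolution on minimal agar, enough to conceal most dissolvers. Fungi may respond differently, but a small comparison is cheap. Spot a dozen isolates in duplicate on minimal agar with 2 g/l CaCO₃, both without sugar and with 5 g/l glucose, beside uninoculated controls. Score growth and halos separately, adapting the bacterial schedule of 4 weeks at 28°C if necessary. Start with the sugar-free plate, and carry glucose into the full ranking if it uncovers additional dissolvers.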